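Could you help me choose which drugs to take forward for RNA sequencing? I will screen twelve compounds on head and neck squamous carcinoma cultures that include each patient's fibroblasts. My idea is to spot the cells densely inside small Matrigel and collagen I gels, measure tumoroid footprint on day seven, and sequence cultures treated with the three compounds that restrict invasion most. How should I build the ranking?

A ranking taken straight from those footprints could reward gel shrinkage as though it were blocked invasion. Cultures like yours contract and break down small collagen-containing gels after approximately five days, so you could spend your sequencing budget on the wrong compounds.

Secure the measurement first. Drop the collagen, plate 30 µL of pure 4 mg/mL Matrigel per well, and give it two hours to set. Place 5,000 cells at one position on each surface. To make them invade, use complete Endothelial Cell Growth Medium 2 diluted 1:1 with DMEM/F12 plus 10% serum conditioned by cancer-associated fibroblasts. You will get substantial invasive growth with the gel still whole on day seven. Your hits will describe invasion in Matrigel, without added collagen fibres.

Next, image replicate wells at the start and end, and express each compound's gain in area relative to that patient's vehicle wells. Measure viability in parallel to separate killing from restricted spread. Rank by reduction in outgrowth across patients, and sequence the top three that leave the cells viable, with matched vehicle controls.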